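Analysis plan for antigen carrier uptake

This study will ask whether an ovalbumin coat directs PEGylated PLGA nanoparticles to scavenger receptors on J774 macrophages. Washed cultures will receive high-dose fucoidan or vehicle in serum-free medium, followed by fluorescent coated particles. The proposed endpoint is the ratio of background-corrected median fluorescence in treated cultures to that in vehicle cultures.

High-dose fucoidan without serum is the condition under which RAW 264.7 cells increase their uptake of bare PEG-b-PPS polymersomes. Whether PLGA particles and J774 cells behave likewise is open, so we will measure the same ratio for bare particles, in parallel and at the same dose.

If bare uptake increases, reduced coated uptake will support an ovalbumin-dependent route, whereas unchanged or increased coated uptake will leave receptor involvement undecided. A bare decrease will prevent crediting inhibition solely to ovalbumin. We will interpret every coated ratio only beside its bare counterpart.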